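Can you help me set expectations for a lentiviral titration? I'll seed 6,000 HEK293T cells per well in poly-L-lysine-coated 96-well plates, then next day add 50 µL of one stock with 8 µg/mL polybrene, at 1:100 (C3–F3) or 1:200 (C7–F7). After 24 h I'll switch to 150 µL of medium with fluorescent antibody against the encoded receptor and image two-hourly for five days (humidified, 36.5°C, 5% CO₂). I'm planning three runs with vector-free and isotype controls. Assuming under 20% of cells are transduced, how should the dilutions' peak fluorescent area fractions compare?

The 1:100 wells should peak at about twice the fluorescent area fraction of the 1:200 wells, after background subtraction.

Below 20% transduction, most positive cells have received a single transducing particle, so the response is nearly proportional to dose. Multiple hits trim the ratio only slightly: by Poisson statistics, 20% at 1:100 corresponds to about 10.6% at 1:200, a ratio of 1.9, and lower fractions come closer to two.

Each dilution sits in its own column, so could position skew the comparison? Evaporation and temperature differences mainly affect the perimeter, and all your wells are at least two wells in from it, in the same rows, with 150 µL in a humidified incubator. Small differences in seeding or growth also affect fluorescent and total cell area together. Any remaining difference between columns 3 and 7 should be far smaller than a twofold dose effect, so the layout is fine.

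Expect ratios scattered around 1.9–2.0 across your three runs, with both dilutions giving much the same calculated titer.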